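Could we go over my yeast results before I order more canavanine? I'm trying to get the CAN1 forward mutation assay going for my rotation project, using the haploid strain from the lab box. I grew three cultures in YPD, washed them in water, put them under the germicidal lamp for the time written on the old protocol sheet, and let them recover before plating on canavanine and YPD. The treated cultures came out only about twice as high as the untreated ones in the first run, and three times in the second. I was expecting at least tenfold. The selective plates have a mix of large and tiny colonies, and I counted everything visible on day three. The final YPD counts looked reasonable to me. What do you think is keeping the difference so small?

My first suspect is too little UV. An exposure time from an old sheet means little once the lamp has aged or the distance has changed, and your final YPD counts can't reveal the kill because survivors regrow during recovery.

The quickest test is to expose cells for 0, 0.5, 1, 2 and 4 times the listed time and plate dilutions on YPD immediately. Warm up the lamp, take the lid off, and stir a shallow suspension of about 10 million cells per ml. Aim for 30 to 50% survival, often around 40 to 80 J/m². Keep the cells dark afterwards, since yeast photolyase reverses the damage in visible light.

If the kill is already in that range, I'd look at these next:

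- The tiny colonies may be background that inflates both counts. Recount the large ones separately if you still have the plates, and restreak ten of each size on canavanine to see which are really resistant. Use arginine-free synthetic medium with 60 µg/ml canavanine, wash off the YPD, and keep to a few times ten million cells per plate.
- The untreated cultures may already carry many mutants. Expect around one per million cells, or a few. If yours are well above that, start from fresh single colonies, and if they stay high, check the genotype or borrow a verified wild type.
- Recovery may be too short. Cells need to divide to fix mutations and dilute out the existing permease, so compare four hours with overnight growth in YPD, wrapped in foil.

Your strain is evidently canavanine sensitive if you get discrete colonies rather than a lawn, and tenfold is a reasonable expectation. Split each culture into treated and untreated halves, and compare resistant colonies per viable cell, since raw counts understate induction when the treated half has grown less.

Go ahead and order the canavanine, and run the survival curve while you wait, as it only needs YPD.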